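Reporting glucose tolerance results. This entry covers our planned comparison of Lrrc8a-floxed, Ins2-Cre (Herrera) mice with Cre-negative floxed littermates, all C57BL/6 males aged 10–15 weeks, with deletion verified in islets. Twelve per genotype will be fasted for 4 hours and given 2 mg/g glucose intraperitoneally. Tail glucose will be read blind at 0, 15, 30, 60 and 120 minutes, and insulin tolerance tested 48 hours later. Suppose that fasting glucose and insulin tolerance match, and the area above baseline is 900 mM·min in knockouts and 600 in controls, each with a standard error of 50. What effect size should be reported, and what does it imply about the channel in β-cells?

Report a 300 mM·min increase in glucose area above baseline in knockouts, with a 95% confidence interval of roughly 150–450 mM·min. This is a 50% larger excursion and supports a role for β-cell LRRC8A, the essential subunit of the volume-regulated anion channel, in normal glucose tolerance.

The standard error of the difference is √(50² + 50²), or about 71, giving t ≈ 4.2 on 22 degrees of freedom and p < 0.001. Each group's standard deviation is about 173, so the standardised difference is about 1.7.

Matching fasting glucose means that baseline subtraction has not created the gap. Matching insulin tolerance argues against a substantial change in insulin sensitivity, leaving reduced or delayed insulin release as the likeliest explanation. That fits a channel whose opening during glucose-induced swelling helps depolarise β-cells.

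Only the knockouts carry Cre, so an effect of the driver itself deserves consideration. However, the familiar concern about glucose intolerance from Cre alone chiefly involves a different RIP-Cre line. The Herrera driver is generally regarded as metabolically neutral, making it an unlikely source of an effect this large.

The channel therefore appears to contribute to the response to a glucose load while being dispensable for normal fasting glucose. The 50% figure describes the whole-animal glucose excursion and should not be presented as the channel's share of insulin secretion, which was not measured.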